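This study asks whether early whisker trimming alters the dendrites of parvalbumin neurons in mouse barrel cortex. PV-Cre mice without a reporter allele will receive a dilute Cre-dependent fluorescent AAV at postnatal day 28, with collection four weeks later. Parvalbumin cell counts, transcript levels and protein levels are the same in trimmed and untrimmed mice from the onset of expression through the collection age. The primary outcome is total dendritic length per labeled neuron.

When a treatment has recently silenced the gene driving Cre, marker-negative neurons may still contain Cre and become labeled. Excluding them then hides affected cells, and Cre staining at the injection age is needed to establish access. Here, trimming leaves parvalbumin expression unchanged throughout, so there is no such population to recover.

We will therefore use AAV as scheduled, confirm specificity by parvalbumin co-staining, and check leak in Cre-negative littermates. We will trace labeled, parvalbumin-positive neurons, average dendritic length within each mouse, and compare groups with the mouse as the unit.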